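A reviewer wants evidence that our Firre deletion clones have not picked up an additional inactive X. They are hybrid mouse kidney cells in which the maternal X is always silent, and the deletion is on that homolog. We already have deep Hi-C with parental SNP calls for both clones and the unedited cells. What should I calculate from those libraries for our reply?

Calculate the allelic ratio using only pairs that connect different chromosomes. Cis pairs make the inactive X look too abundant, enough to imitate a gain in a minority of cells. Editing can increase that inflation, so your unedited control may not cancel it.

Discard pairs between the X homologs and call each end from its own SNPs. Within each library, report (maternal X / paternal X) divided by (maternal / paternal totals on balanced autosomes). A result near 1, within autosomal variation, supports equal abundance. Add X-paint FISH, because detection of low-level mosaicism this way is untested.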